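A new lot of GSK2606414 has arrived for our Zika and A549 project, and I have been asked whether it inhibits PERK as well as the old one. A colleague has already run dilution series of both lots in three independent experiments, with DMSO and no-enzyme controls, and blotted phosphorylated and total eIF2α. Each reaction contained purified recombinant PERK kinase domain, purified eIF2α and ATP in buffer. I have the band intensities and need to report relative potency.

This compound needs extra care when someone uses it to assign a phenotype to PERK in cells infected for several days. There, IRE1α phosphorylation can also decline late, so both sensors need following throughout. These reactions, however, contain purified PERK as their only kinase. There is no IRE1α to affect and no other enzyme to phosphorylate the substrate. The usual phospho-eIF2α readout answers the question.

I will confirm that the bands are unsaturated, that the reactions were stopped within their linear range, and that both lots saw the same enzyme and ATP concentrations. After subtracting the no-enzyme background from the phosphorylated signal, I will divide by total eIF2α to get R. Percent inhibition at each concentration is 100 × (1 − R with compound / R with DMSO).

Then I will fit a concentration-response curve for each lot in each experiment and compare the paired log IC50 values. I can report the potency ratio under these assay conditions, with its confidence interval, from the blots already in hand.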